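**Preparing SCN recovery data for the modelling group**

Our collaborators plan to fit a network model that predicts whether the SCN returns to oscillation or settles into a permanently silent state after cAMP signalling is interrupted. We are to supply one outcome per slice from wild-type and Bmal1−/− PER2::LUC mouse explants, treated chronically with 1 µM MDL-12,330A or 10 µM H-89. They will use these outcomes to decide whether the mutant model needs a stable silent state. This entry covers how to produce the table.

Do not enter a mutant as permanently silent until it has had a second washout and further recording. After either drug, wild-type slices restart immediately on one washout, but Bmal1−/− slices usually need two. Although this is a qualitative finding without measured rates, ignoring it risks building a permanent state into the model to explain a temporary silence.

1. Lift every membrane into a new dish of drug-free medium and record. This first washout gives the wild-type outcomes, which cannot tell you when mutants are ready to score.
2. Repeat the transfer for arrhythmic mutants. Try a gap of three to seven days, as no interval is established.
3. Record for about another week. This covers the possibility that time is what the mutants need.
4. Fit the baseline and pick out repeated peaks individually. Mutant intervals are irregular and average about 18 hours even without drug, so a 24-hour filter would miss them.
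5. Send the outcomes from the end of that recording, with both washout times, and enter every late restart as a recovery.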